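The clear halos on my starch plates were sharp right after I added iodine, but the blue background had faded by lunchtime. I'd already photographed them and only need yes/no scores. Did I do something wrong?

No, you did nothing wrong. The blue starch and iodine color normally fades as iodine evaporates and reacts with components of the medium, often within minutes to hours. The test is meant to be read straight after staining, so your photographs are the right record and there is no need to repeat it.

You can score them as follows:

- A clear zone extending beyond the growth, against a blue background, is positive for starch hydrolysis.
- Blue color running right up to the edge of the growth is negative under those conditions.
- A pale patch only beneath the colony is uncertain, because growth can keep iodine from reaching the agar. If you have any like this, scrape off the colony and stain that spot again.

Avoid scoring the faded plates themselves, since loss of background color can look like clearing. If a photograph is unclear, flood the plate again with Gram's or Lugol's iodine for 30 to 60 seconds, pour off the excess and read it immediately. The remaining starch will turn blue again, although the halos may have widened a little.

If you want to keep any positives, take them from an unstained plate or your stocks, because iodine can kill the cells.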